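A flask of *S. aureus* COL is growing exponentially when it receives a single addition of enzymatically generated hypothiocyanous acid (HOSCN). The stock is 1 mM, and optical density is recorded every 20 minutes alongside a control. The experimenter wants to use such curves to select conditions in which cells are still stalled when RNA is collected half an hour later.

A control follows ln OD(t) = ln OD(0) + µt, where µ is the growth rate. After a pause of length τ and full recovery, a treated culture follows ln OD(t) = ln OD(0) + µ(t − τ). The horizontal gap between these lines therefore measures τ, which must clearly exceed 30 minutes.

Dose is limited by volume, since the stock's share of the mixture equals final concentration divided by stock concentration. Here, 250 µM already takes a quarter.

The medium must therefore permit a stall within that range. Considering thiol quenching alone would favor RPMI, but τ also reflects other reactions and cellular tolerance. For reasons still unknown, the ranking is reversed. In LB, 135–250 µM gives τ of roughly 60–120 minutes, whereas in RPMI with iron and glutamine, τ stays near zero.

Hence, use LB. Split three cultures at OD540 0.5, add 0, 95, 135, 175 and 250 µM in equal volumes, and follow them for four hours. Select a sufficient τ without loss of viable counts, typically near 175 µM. These values are known only for COL, so titrate other strains afresh.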